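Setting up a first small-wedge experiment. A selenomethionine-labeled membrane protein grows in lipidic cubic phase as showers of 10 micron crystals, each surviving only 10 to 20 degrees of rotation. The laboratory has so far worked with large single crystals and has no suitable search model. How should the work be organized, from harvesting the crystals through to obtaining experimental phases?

Plan to merge wedges from a few hundred crystals for selenium SAD, and organize the work around producing one large, uniform batch. Confirm selenium incorporation by mass spectrometry first, and try an AlphaFold model, since even a partial placement helps locate the sites.

Harvest many crystals at once on micromeshes, with as little mesophase as possible, and cool them immediately. Twenty to thirty well-loaded mounts is a reasonable start. If opening glass plates damages the crystals, use thin-film in situ plates instead.

Book a microfocus beamline with automated multi-crystal collection. Locate crystals by low-dose raster scanning with a 5 to 10 micron beam, then collect 10° from each at the selenium peak, near 0.979 Å, in 0.1 to 0.2° frames and at about 5 MGy per crystal. Vary the starting angle, because flat crystals tend to lie the same way.

Process during the shift with KAMO, or with DIALS and xia2.multiplex, keeping Friedel mates separate. Resolve any indexing ambiguity, cluster by cell and intensity correlation, and reject outliers. Keep collecting well past completeness, aiming for an anomalous multiplicity of at least 20 to 30 and an anomalous correlation above 0.3 to about 4 Å.

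Search with SHELXD at several cutoffs between 3.5 and 5 Å, then phase and build in CRANK2 or AutoSol. If the signal is weak but still rising, add crystals. If it plateaus, recluster before trying a mercury derivative.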